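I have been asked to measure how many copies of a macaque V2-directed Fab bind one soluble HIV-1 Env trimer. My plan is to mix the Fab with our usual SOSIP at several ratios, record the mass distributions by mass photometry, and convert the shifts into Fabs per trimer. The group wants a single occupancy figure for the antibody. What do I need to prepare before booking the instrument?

I should have stabilized CH505.N156Q SOSIP ready as a second Env, and check the complexes by negative-stain EM. In EM, certain V2 Fabs appear only on single protomers of one Env, leaving its trimers bare, yet bind this CH505 trimer intact. I need to check for the same behavior in my mass distributions. A bare trimer peak beside a Fab-protomer peak would not justify writing "this antibody cannot bind trimers" or "this antibody destroys them."

I will ask for the neutralization data first. The macaque lineages known to behave this way are potent against open tier 1 viruses and weak against several primary strains. Better neutralization after N156 glycan loss would make the second Env especially worthwhile, whereas a need for that glycan would argue against it.

The construct needs the chimeric gp41, E64K and A316W. It can be purified by PGT145 affinity and size exclusion, but I will test PGT145 binding before loading any N156 mutant. BG505 N156D hardly binds it and makes more non-native particles. For a weak binder that recognizes 2G12, I could try that column followed by size exclusion.

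Once EM confirms intact trimers, I will leave 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C, beside an identical tube without Fab. For grids, I will dilute, fix for 5 minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Counting protomers in both tubes, for each Env, will show whether the Fab adds to the breakup. Unfixed aliquots will go to mass photometry, where dilution may cost me some bound Fab.

I will report occupancy separately for each construct, and if our usual Env carries Fab only on protomers, I will move the titration to CH505.N156Q.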